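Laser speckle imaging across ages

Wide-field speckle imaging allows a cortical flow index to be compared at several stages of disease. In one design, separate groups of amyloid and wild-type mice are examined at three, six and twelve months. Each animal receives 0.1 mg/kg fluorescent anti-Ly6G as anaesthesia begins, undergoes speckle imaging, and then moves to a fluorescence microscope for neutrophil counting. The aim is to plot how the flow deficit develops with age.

These maps describe flow after antibody treatment. Even a non-depleting dose of anti-Ly6G can raise flow in amyloid mice, probably by weakening the adhesion of neutrophils lodged in capillaries. Wild-types have few such blockages and little to gain. The shared injection can therefore shrink the deficit and delay its apparent onset, whichever instrument records the flow. Finding some labelled cells still stuck does not exclude partial rescue.

Evidence at this dose is confined to one amyloid model, and results from other laboratories are mixed, so the procedure includes a local check.

1. Change the order. Acquire speckle maps before injection, or in antibody-free animals, and build the age curve from those values. This step matters most.
2. If stalls are to be counted, score them first as motionless shadows in dye-filled plasma. Give anti-Ly6G last to identify the cells, accepting that later counts and durations may be too low.
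3. To use the existing maps, calibrate in both genotypes at each age. Follow the same regions from before injection through the usual imaging period, at the same dose. Include vehicle or isotype groups to account for drift, and test the genotype-by-treatment interaction.
4. Calculate the antibody-evoked fractional rises, a in the model and w in wild-types. For an observed fractional deficit d, the untreated deficit is approximately 1 − (1 − d)(1 + w)/(1 + a). As a purely arithmetical example, d = 0.12, a = 0.10 and w = 0 give 20%.
5. Propagate the uncertainty in all three quantities, for instance by bootstrapping over mice. Check the answer against the calibration animals' own pre-injection deficit.

If calibration is impossible, title the curve as the deficit after anti-Ly6G and state that it probably understates the untreated deficit. Do not import a factor from another model or scale one down from a higher dose.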